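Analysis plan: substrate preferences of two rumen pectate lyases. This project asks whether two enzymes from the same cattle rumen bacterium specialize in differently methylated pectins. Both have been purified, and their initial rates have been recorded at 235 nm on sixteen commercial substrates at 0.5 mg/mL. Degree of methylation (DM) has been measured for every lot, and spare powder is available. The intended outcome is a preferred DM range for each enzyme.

We will measure chain length and adjust for it, because it can predict activity better than DM. Size-exclusion chromatography will supply number-average molecular weight (Mn). For each enzyme, we will regress rate on standardized DM, its square, Mn, galacturonic acid content and acetylation, checking DM–Mn correlation and omitting each pectin in turn.

Because methylation often affects Km more than Vmax, rankings can vanish or reverse with concentration. We will therefore fit Michaelis–Menten curves over 0.01–2 mg/mL for three similarly long pectins near 0, 55 and 80% DM. Any claimed preference must satisfy both analyses.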